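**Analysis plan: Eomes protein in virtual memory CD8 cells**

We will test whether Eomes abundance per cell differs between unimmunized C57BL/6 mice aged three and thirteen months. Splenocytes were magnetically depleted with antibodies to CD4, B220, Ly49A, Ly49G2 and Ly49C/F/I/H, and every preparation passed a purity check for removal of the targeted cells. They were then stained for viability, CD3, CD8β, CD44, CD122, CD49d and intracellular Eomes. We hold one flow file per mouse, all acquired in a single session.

**Population.** Age comparisons of this kind can be distorted when Ly49+ regulatory CD8 cells share the virtual memory gate, since their abundance follows a different course over life. Such samples need to be divided by Ly49 staining. Our depletion removed those cells from both age groups before acquisition, so we will use the standard gate without further splitting or adjustment. We will select live CD3+ CD8β+ singlets that are CD44hi, CD122hi and CD49dlo.

**Outcome and comparison.** The outcome will be median Eomes fluorescence within that gate, with the mouse as the unit of analysis. An analyst blinded to age will apply the same boundaries to all files. We will compare log-transformed medians using Welch's t test and report the ratio of geometric means with its 95% confidence interval.

**Scope.** Conclusions will apply to splenic Ly49− virtual memory cells in this strain. Because published descriptions of these subsets do not all agree, we will provide the gating plots and purity records, which readers should check before comparing our population with theirs.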